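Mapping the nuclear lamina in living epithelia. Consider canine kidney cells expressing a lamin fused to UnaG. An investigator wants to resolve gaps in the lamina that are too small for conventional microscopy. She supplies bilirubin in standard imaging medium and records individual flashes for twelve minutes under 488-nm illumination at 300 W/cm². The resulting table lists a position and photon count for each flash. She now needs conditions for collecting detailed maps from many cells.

The decisive step is to pair bilirubin with enzymatic oxygen removal. Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, which counters the acid the reaction generates. At the last moment, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3–1 µM. Use a generous volume, and replace it with growth medium after imaging.

Intuition favors aeration, since cells respire and UnaG turns off by photo-oxidation. Yet in air, molecules go dark about five times sooner, often before emitting enough photons to be detected. Missed molecules can leave apparent gaps in a continuous structure. With scavenger, events are brighter and blinking can continue beyond fifteen minutes.

The buffer also limits light damage, probably by reducing reactive oxygen species. Cells can survive for hours after up to fifteen minutes at this intensity, although support comes from Cos7 cells alone. Kidney epithelia therefore need their own check of movement, shape and viability against unilluminated controls. Oxygen-dependent processes may be unsuitable for study in this buffer.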